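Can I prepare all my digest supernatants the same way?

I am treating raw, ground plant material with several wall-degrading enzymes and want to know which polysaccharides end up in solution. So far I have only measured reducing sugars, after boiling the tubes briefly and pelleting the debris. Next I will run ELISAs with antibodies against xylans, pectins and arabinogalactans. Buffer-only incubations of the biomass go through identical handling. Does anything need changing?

Replace the boil with five minutes on ice. Follow that with a cold spin and filtration, and snap-freeze the liquid in aliquots. With un-pretreated material, even brief heating can cost you much of the dissolved arabinogalactan and rhamnogalacturonan-I signal. The likely, though unproven, reason is that these glycans drop out of solution with attached proteins. Identical handling conceals this, since samples and controls both suffer. If you would like to keep boiling, first compare boiled and unboiled no-enzyme incubations for each antibody group, and keep it only where the difference is within replicate scatter.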